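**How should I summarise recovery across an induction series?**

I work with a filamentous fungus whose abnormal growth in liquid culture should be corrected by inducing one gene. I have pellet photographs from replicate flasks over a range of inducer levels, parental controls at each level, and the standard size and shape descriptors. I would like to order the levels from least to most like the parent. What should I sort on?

**Accepted answer**

Use three separate differences from the parent at the same inducer level: diameter, aspect ratio and the share of fungal area in pellets. Calculate them from flask summaries, and report ties and conflicts.

Sorting on morphology number can miss recovery, since it stays flat when solidity and aspect ratio drop proportionally. Partial rescue may do exactly that: tufts of normal hyphae roughen a formerly smooth, stunted surface while the pellet rounds up. Evidence for this is narrow, so look under the microscope. If you find healthy tufts, leave solidity out of the ranking, including any combined distance.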